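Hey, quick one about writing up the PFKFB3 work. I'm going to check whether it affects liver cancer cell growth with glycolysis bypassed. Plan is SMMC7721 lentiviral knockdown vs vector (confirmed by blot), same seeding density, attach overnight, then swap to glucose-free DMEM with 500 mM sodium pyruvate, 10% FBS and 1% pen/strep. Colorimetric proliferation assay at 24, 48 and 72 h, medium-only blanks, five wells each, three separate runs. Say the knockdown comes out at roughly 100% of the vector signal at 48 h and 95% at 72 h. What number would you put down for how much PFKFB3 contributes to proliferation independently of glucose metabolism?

Sodium pyruvate dissociates into two ions, so 500 mM adds roughly 900–1,000 mOsm/kg to medium that is normally around 300. The usual supplement is 1 mM. At about four times normal osmolality, both lines will shrink, stop dividing and mostly die well before your 24 h reading.

So I wouldn't put down any number. Your 100% and 95% would be ratios of two signals close to the blank, and they wouldn't mean that PFKFB3 contributes 0–5%. Even a real growth effect would vanish when the vector cells can't grow either.

Check whether 500 mM was the stock concentration or a unit slip, then pilot about 1–10 mM. Confirm by counting, against a time-zero plate, that vector cells actually multiply. Pyruvate alone may not sustain them, since they also need sugar for nucleotide synthesis, so you may need uridine or galactose. Use dialysed FBS, because ordinary serum brings in some glucose, and run a normal-glucose arm alongside. Once the controls grow, compare the two lines' growth rates.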